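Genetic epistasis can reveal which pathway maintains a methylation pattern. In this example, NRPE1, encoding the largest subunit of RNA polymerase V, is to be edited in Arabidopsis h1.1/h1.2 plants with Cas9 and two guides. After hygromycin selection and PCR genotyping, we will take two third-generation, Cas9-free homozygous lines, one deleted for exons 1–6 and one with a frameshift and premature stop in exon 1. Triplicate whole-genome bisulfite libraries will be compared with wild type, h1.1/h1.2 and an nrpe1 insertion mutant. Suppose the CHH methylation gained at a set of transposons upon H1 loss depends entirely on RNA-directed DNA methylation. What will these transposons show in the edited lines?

The transposons will lose the CHH methylation they gained in h1.1/h1.2. In both edited lines, their levels should fall to about those of the nrpe1 insertion mutant, which means at or below wild type.

Pol V makes the scaffold transcripts that recruit siRNA-loaded AGO4 and, through it, the methyltransferase DRM2. CHH methylation must be re-established after replication, so by the third generation a gain that depends wholly on this pathway will not persist. Any CHH methylation supplied independently by CMT2 can remain, as can much of the CG and CHG methylation.

Could the edited genes retain enough activity to preserve the gain? An exon 1 frameshift can sometimes be bypassed by a downstream start codon, but deleting exons 1–6 removes conserved amino-terminal sequence needed to build a working polymerase. It is very unlikely that both of these different lesions would leave functional Pol V. Both lines are also homozygous and Cas9-free, so mosaicism is not an issue.

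Thus nrpe1 is epistatic to h1.1/h1.2 for the CHH gain at these transposons.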